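Injecting DNA into medaka fish eggs is a quick way to make protein. Two constructs can tie when delivered to the customary site, the cytoplasm, yet differ severalfold in the yolk, possibly because one is especially active in the layer around it.

The repair enzyme APE1 offers another misleading verdict. DNA lesions carrying a peptide look resistant in its standard buffer but, for unknown reasons, are cut slowly with less magnesium and mild acidity. In both cases, a customary condition conceals what one candidate can do.

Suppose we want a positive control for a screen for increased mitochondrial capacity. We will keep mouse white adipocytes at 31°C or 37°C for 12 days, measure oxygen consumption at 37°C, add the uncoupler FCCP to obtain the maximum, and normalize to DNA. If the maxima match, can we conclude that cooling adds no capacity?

Differently prepared candidates again face a single test condition, which may suit them unequally. Assay temperature corresponds to the injection site or buffer, and the cooled cells to the underrated candidate, so a useful control could be discarded.

Equal maxima at 37°C do not show unchanged capacity or lost reserve. Cool-adapted adipocytes have roughly 2.5-fold higher basal respiration at either temperature, but their higher maximum, evident at 31°C, can vanish at 37°C. Nobody knows what limits it. Assay both groups at both temperatures, after about 90 minutes of equilibration without CO2, and compare within each temperature before rejecting the control.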